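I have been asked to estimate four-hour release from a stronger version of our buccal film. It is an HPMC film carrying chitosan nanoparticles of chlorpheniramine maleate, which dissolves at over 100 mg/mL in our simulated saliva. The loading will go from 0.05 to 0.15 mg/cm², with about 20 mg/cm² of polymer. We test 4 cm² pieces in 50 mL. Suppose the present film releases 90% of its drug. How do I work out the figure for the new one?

Before I multiply, I should think about when that goes wrong. In HPMC films carrying amorphous nanoparticles of a poorly soluble drug, a higher loading can release fewer milligrams than a lower one. Precipitation in the gel or the medium might be responsible, though that is unsettled. With such a drug I would have to measure at the target loading.

My drug, however, dissolves at over 100 mg/mL. A new piece holds 0.15 × 4 = 0.6 mg, so the medium can reach only 0.012 mg/mL. Even if the film took up just its own polymer weight in water, about 0.08 mL per piece, the gel would hold about 7.5 mg/mL. Both are far below saturation. The drug also amounts to less than 1% of the polymer mass, which is too dilute to alter the matrix.

Ordinary extrapolation is therefore reasonable. Released mass equals loading × area × fraction released, or 0.15 × 4 × 0.90 = 0.54 mg. I will give an estimate of 0.54 mg per piece and keep the HPMC.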